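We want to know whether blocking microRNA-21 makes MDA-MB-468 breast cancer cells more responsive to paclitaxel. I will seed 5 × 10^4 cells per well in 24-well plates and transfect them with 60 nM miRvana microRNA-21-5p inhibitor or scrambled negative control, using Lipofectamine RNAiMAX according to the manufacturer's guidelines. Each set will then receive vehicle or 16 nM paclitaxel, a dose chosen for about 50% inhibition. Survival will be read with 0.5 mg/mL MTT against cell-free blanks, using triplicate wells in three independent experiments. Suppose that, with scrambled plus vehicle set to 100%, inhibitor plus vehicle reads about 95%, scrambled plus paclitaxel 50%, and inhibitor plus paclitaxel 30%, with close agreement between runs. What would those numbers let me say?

Let's put each drug reading over its own baseline. With scrambled oligonucleotide, paclitaxel leaves 50% of the signal. With inhibitor, it leaves 30/95, or about 32%. If the two treatments acted independently, we would expect 0.95 × 50, or 47.5%, so 30% is well below that.

Now imagine our conclusion proved wrong despite tidy controls. Could transfection toxicity be responsible? Setting scrambled plus vehicle to 100% would hide it, since we have no untransfected wells. But all four groups receive the same lipid and the same oligonucleotide concentration, so shared killing divides out, and any general sensitisation by lipid is already in the 50% reading. To explain our gap, the inhibitor would need to kill roughly 40% more of the cells on its own. It costs only about 5%, so that explanation fails.

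Could MTT mislead us? It measures reducing activity, which depends on metabolism as well as cell number. We would need the inhibitor to cut the signal per cell by over a third, only when paclitaxel is present. With so little effect in vehicle, fewer viable cells is the likelier reading, although we cannot distinguish death from slower growth.

The remaining blind spot is an off-target effect of the inhibitor's particular sequence, which a scrambled control cannot reproduce. It would have to be nearly harmless alone yet substantially enhance paclitaxel. That is possible, but less likely than inhibition of the intended, abundant microRNA. Derepression of a target such as PDCD4 and agreement with a second inhibitor would strengthen the attribution.

We can therefore say that the microRNA-21-5p inhibitor makes MDA-MB-468 cells more responsive to 16 nM paclitaxel, lowering relative MTT viability from 50% to about 32% while doing little alone. The effect exceeds independent action at this dose. To quote an IC50 shift we would need a dose series, and to claim more apoptosis we would need a cell death assay.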